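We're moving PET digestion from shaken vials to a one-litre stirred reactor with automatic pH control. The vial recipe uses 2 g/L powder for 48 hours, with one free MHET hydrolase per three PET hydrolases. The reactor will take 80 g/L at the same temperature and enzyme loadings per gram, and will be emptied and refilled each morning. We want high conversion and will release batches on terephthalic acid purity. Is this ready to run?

Best answer. You are carrying an optimized ratio into a process with a different duration and concentration. Where an optimum balances a prompt penalty against relief from gradual product buildup, it moves whenever the time available or the speed of buildup changes.

Your two changes may pull in opposite directions. Daily emptying halves the time for the helper to repay any interference, while heavier solids produce more inhibitory MHET and might bring repayment forward. The net effect can't be predicted, and a purity specification could pass batches in which the helper is costing you conversion.

At dilute loading, free MHET hydrolase can make a 24-hour digest purer but less complete, even in small amounts, and the advantage of 1:3 may arrive only near 48 hours. Experience elsewhere is mixed, and those timings may not hold at high solids.

Before committing, run small pH-controlled reactions at 80 g/L with ratios of 0, 1:6, 1:3, 1:2 and 1:1. Measure terephthalic acid plus MHET plus the diester BHET every 12 hours for two days. Adopt whichever ratio gives the largest total at 24 hours, even if it is zero, confirm it in a second series, and add conversion to your release criteria.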